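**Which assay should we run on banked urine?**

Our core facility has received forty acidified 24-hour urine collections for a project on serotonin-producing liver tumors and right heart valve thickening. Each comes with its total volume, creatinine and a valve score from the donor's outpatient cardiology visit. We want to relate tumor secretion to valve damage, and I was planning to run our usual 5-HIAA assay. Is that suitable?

Yes, go ahead. The concern about 5-HIAA arises in mice with these tumors, where it can look normal despite valve remodeling, possibly because of glucuronidation. There you would use urinary ln(serotonin/creatinine), checking both analytes yourself because results vary among labs. Your donors are outpatients, and in humans serotonin is mostly converted to 5-HIAA, which remains the standard marker. Multiply each concentration by the 24-hour volume, review diet, medication and kidney function as usual, and plot daily excretion against valve score.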